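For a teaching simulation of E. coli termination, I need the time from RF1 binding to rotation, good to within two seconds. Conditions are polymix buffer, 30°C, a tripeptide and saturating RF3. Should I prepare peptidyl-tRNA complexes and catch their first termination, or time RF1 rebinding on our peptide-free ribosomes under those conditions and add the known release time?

**Best answer:** Your second route uses a repeat event to represent an initial one, which fails whenever the initial event contains a long step that never recurs. Termination can be like that. Before their first rotation, ribosomes need an activation, of unknown nature, that neither peptide release nor a shortage of RF3 explains. Rebinding bypasses it, and at 20°C you would miss about 30 s.

But the step is only long in the cool. At your 30°C it takes under a second, which is inside your tolerance. Use the peptide-free ribosomes, take the mean time from RF1 binding to rotation, add the release time, and put that total in your simulation.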